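To reconstruct spider family trees, biologists sequence RNA from many species. Specimens kept for years in 95% ethanol at room temperature sound hopeless, yet can yield thousands of gene sequences. Dehydration probably slows decay, and software needs only overlapping scraps.

Protein chemists meet a similar surprise when they dissolve tissue's supporting sheets with a collagen-cutting enzyme. Collagen IV remains prominent in the mass spectrometer, probably because its ends resist cutting. In both cases, detection needs much less than an intact specimen.

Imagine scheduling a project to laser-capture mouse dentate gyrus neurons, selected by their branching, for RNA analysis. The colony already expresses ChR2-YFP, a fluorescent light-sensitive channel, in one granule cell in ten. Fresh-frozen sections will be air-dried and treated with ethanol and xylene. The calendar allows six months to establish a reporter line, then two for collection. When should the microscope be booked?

That wait assumes that preparation will wipe out a signal already in hand. But a small durable part may be all an instrument needs. Here the counterpart of collagen's tough ends is the fluorescent tag, probably kept in place by its membrane-spanning channel. Writing it off could waste half a year.

Book a pilot now, because ChR2-YFP still outlines cell bodies and dendrites after this treatment. Dry 10–12 µm sections for five minutes, then use 75%, 95% and 100% ethanol for 30 seconds apiece and xylene for one minute. If individual cells are recognizable, begin collecting 100–300 per sample.

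Free-floating fluorescent proteins do disappear during such drying. Even so, a laboratory needing only cell bodies should try its existing tdTomato or EGFP before ordering mice, embedding the tissue fresh and keeping sections frozen until rapid dehydration.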